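When testing whether a Toxoplasma gondii effector blocks immunity-related GTPase loading onto the parasite vacuole, it is natural to induce cells with a routine 200 U/ml IFNγ. Strong induction can hide a real effect. In mouse embryonic fibroblasts, avirulent CTG parasites expressing type I ROP18 carry less Irga6 per vacuole than controls, but the drop is detectable only below about 3 U/ml and is greatest at 0.3 U/ml. It requires ROP18 kinase activity.

Why the effect fades at higher doses isn't established. Abundant Irga6 might overwhelm a limited amount of kinase, or ROP18 might need other factors from a virulent strain to remain effective.

Scoring also matters, because a vacuole can lose much of its Irga6 and still count as positive. Phosphomimetic Irga6 loads onto fewer ME49 vacuoles than wild-type Irga6, and those that remain positive carry far less protein. Counting detects that defect but understates it. Less certainly, counting can largely miss a drop: with native virulent strains, Irga6 intensity falls substantially while the positive fraction changes little.

To test for reduced loading:

1. Titrate IFNγ down to 0.3 U/ml and make the main comparison there, keeping your routine dose alongside it. Start at this low dose in similar systems too, raising it only if control loading is too faint to measure.
2. Compare active kinase with kinase-dead (ROP18-D394A) and empty-vector controls in the same parasite background.
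3. Measure intensity per vacuole and report it alongside the positive fraction. About 40 vacuoles per condition is workable for intensity.
4. To check modification directly, use phosphospecific antibodies against Irga6 pT102 or pT108, validated in Irga6-deficient cells. This reveals ROP18-dependent phosphorylation even at 200 U/ml, though you should expect weak pT108 staining on control strains.

Masking is known for Irga6 with transgenic ROP18 in CTG-infected fibroblasts. It isn't established for other GTPases, effectors, inducers or organelles, or for transfected ROP18, macrophages or animals, so don't assume that strong induction is harmless there or that it explains a negative result.

The routine dose still works for some effects. Native virulent strains inhibit loading robustly above 100 U/ml, and counting at 200 U/ml detects even the weak inhibition of endogenous Irga6 loading by phosphomimetic mutants. Transgenic ROP18 reproduces only part of the native phenotype, so a negative at every dose speaks only for the parasite background, delivery method and target tested.

If loading looks unchanged under strong induction, repeat the comparison at about 0.3 U/ml IFNγ and measure intensity before concluding that the effector has no effect.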